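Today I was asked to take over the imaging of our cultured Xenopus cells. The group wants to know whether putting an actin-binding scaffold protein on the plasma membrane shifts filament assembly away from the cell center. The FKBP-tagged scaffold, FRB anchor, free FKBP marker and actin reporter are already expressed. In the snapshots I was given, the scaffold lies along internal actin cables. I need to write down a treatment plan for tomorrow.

Ordinarily I would just add rapamycin, but a scaffold stuck on cables may never reach the anchor and would seem inactive. If only free FKBP moves, I must release the scaffold first. I will pair 1 µM rapamycin with 500 nM latrunculin A for about 15–20 minutes, until actin foci appear and the scaffold reaches the edge. Then I will wash three times quickly, keeping rapamycin present, and film regrowth immediately. These settings are borrowed from one formin, so I will tune them on a spare dish.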